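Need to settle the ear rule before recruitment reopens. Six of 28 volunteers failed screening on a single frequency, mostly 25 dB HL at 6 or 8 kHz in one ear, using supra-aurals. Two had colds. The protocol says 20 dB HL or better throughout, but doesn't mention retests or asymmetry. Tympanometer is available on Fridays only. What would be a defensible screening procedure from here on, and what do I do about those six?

Keep 20 dB HL and add one standard retest. Isolated 25s at 6 or 8 kHz are within ordinary 5 dB retest variation, and supra-aurals are sensitive to placement there. After any failure, check the ear canal, refit the headphones and remeasure, letting that result stand. For spatial work, I'd also exclude interaural differences above 15 dB at any frequency. Postpone anyone with a cold, and reserve Friday tympanometry for recent congestion or suspected middle ear trouble.

Document the amendment, with ethics approval if required, before reopening, and check existing participants' audiograms for asymmetry.

Invite all six back, booking the two with colds on a Friday about two weeks after recovery. Include those who pass. Exclude the rest, and suggest an audiology check for marked or asymmetric losses.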